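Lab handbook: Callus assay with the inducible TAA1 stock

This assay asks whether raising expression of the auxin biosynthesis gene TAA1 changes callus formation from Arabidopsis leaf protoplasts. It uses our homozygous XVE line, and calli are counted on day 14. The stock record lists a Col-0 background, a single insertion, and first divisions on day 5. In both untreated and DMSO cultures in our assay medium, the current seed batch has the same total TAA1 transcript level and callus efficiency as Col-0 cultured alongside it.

The usual test compares estradiol with vehicle within one line, and its weakness is that it assumes the uninduced construct is off. When a dose-sensitive gene leaks enough to raise callus formation, the control already contains the benefit, and identically treated wild type must be the reference at every dose. This stock, however, matches Col-0 in both transcript and callus efficiency without inducer. Its vehicle wells are a sound baseline, so use the ordinary comparison.

1. Isolate protoplasts from the current seed batch and plate them at equal density with the usual medium hormones. Density affects division and must not vary among treatments.
2. Assign one set of wells to induction on day 0 and another to day 4. Cells about to divide may respond differently from freshly plated cells.
3. At each time, give separate wells vehicle, 0.1, 1, or 5 µM estradiol. A range is needed because more expression does not always give more callus.
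4. Keep DMSO at 0.1% in all of these wells, so that the solvent cannot account for a difference.
5. Confirm induction by RT-qPCR in spare wells. An unchanged callus count says little about the gene unless its transcript rose.
6. On day 14, divide calli by protoplasts plated. Average any fields counted within a well, because they are not independent replicates.
7. Complete three independent isolations and treat isolation as a block, since preparations differ in quality.
8. Compare each dose with the vehicle added on the same day, correcting for multiple tests. Report induced efficiency divided by vehicle efficiency, with a confidence interval. A ratio reliably above one means that induction promotes callus, and one reliably below one means that it inhibits callus at that dose and time.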